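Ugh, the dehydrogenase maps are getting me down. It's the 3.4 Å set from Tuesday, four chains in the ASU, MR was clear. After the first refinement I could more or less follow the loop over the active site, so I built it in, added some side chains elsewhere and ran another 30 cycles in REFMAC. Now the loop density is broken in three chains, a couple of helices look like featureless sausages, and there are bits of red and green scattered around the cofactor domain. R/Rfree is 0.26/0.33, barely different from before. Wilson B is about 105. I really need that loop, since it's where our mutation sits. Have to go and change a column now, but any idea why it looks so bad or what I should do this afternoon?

Most likely the maps are blurred by that high B, and the refinement is too loosely restrained for 3.4 Å. Sausage helices are normal here, and 0.26/0.33 suggests some overfitting but nothing disastrous. The loop may also be misbuilt or mobile.

Try sharpening first, since it takes a minute. In Coot, start around -60 Å² and go towards -100, backing off when noise takes over. Then look at the NCS-averaged map, and compare it with the individual chains in case their loops differ.

Next, return to the model from before you built the loop. Run 40 cycles of REFMAC with ProSMART restraints from a high-resolution homologue or AlphaFold model, then 20 with jelly body (sigma 0.01) in their place, so the model can relax into your data. Use local NCS restraints in both runs and keep the same free set. If difference peaks persist around the cofactor domain, rigid-body fit it separately in each chain, check for missing cofactor and add TLS per domain.

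That loop-free map is your best test, because it has never seen your building. If continuous density returns, build the main chain in the best copy, transfer it where the density agrees and add only visible side chains. If it appears in one chain alone, check for a stabilising crystal contact. If it stays broken everywhere, leave it unmodelled and try crystals with cofactor plus substrate or inhibitor, which often orders such loops.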